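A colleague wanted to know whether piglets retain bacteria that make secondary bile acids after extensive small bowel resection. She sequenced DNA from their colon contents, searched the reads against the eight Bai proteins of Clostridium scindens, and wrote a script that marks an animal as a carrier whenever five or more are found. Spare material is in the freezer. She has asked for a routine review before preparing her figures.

The scoring needs to change. In human short bowel stool, baiA, baiB, baiCD, baiF and baiH can occur together where secondary bile acids are nearly absent, probably because other bacteria carry related enzymes. Those five alone would satisfy her script.

She should anchor the call on baiE. An animal is positive when baiG or baiI accompanies it, with the other five checked for consistency, and negative when all three are missing. Other patterns need their alignments examined, with baiE settling any forced call, since producers can lack baiG or baiI.

Her single reference species could also hide real carriers. She should add Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8, Eubacterium sp. c-25 and decoy homologs, then begin at 80% identity over 30 residues with two independent fragments per gene. Merely relaxing identity risks counting baiE-like genes that sit outside complete operons.

The evidence for these markers is thin even in people. She should measure bile acids in some of the frozen material and treat negatives from shallow libraries cautiously.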